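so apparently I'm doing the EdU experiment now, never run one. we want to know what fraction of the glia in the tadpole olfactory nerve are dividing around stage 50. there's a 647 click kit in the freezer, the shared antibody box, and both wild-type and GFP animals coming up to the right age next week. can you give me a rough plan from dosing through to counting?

Plan to identify the glia with vimentin (check the box now). If your animals are Xenopus sox10-GFP, the reporter may miss most ensheathing cells in this nerve. That varies between labs, so compare both labels in a few GFP animals.

Use about eight wild-type stage 50 tadpoles, plus one undosed control. Pilot the dose, starting with 1 mM EdU in rearing water for four hours. If uptake is poor, inject intraperitoneally.

Euthanize in buffered MS-222, fix in 4% PFA for two hours, and cryosection horizontally at 20 µm. Permeabilize in 0.5% Triton for 20 minutes, then click for 30 minutes with freshly prepared buffer additive. Afterward, stain with anti-vimentin (1:250), a 568 secondary and DAPI. For GFP animals, add anti-GFP from another host and a 488 secondary, because the copper quenches GFP.

Take confocal stacks, confirming that the brain's ventricular zone is labeled. Count fusiform vimentin-positive cells, excluding the outer fibroblast sleeve and aiming for 100 to 200 per animal. The EdU-positive share gives the fraction in S phase during the pulse, which underestimates all cycling glia.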